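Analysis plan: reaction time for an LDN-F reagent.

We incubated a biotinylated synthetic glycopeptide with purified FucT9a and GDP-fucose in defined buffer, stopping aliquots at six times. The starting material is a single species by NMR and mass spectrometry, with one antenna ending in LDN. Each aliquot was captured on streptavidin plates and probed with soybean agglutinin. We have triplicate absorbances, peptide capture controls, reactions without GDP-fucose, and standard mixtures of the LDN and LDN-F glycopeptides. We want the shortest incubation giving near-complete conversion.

Convert each blank-corrected absorbance to the fraction of LDN remaining, using a curve fitted to the standard mixtures, and calculate conversion as one minus that fraction.

This reading would overstate LDN-F if some antennae lacked GalNAc, since those also fail to bind the lectin. That happens in plant expression, where hybrid FucT9a can produce considerable fucosylated terminal GlcNAc. Here every acceptor starts with GalNAc in place, and the defined reaction contains nothing that removes it. Signal loss therefore reports fucosylation, and glycan release and glycosidase digestion are unnecessary.

Confirm that peptide capture is comparable across wells and that reactions without GDP-fucose retain their starting signal. Average the triplicates and plot conversion against time, showing the spread at each point. Select the earliest time at which remaining LDN falls below the lowest level that the standards reliably distinguish from pure LDN-F. State conversion at that time as a lower bound set by this limit. If no aliquot reaches it, extend the incubation or add more enzyme.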